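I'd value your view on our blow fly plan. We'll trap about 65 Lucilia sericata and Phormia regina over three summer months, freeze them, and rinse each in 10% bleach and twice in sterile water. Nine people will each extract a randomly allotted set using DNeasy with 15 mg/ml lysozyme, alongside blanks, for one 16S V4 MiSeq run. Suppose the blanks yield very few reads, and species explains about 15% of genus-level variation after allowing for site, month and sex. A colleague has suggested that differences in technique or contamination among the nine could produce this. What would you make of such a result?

The detail that matters is that the flies are allotted at random. People do differ in how thoroughly they lyse tough cells and in what they introduce, but to produce a species effect those differences would have to line up with species. With about seven flies each, most people will handle both, and chance imbalances among nine people are very unlikely to align that strongly. Operator variation should mainly add scatter, which would, if anything, shrink the share explained by species.

Contamination looks weak too, since the blanks are nearly empty and whole flies usually carry enough bacterial DNA to swamp trace background. Everyone also shares one protocol and one sequencing run.

For scale, a meaningless two-level label would explain roughly 1.5 to 2% of the variation among 65 samples, so 15% is substantial. I'd read it as a real difference between the internal bacterial communities of the two species, with plenty of fly-to-fly variation remaining. Report it with its permutation test, then look at which genera drive it.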